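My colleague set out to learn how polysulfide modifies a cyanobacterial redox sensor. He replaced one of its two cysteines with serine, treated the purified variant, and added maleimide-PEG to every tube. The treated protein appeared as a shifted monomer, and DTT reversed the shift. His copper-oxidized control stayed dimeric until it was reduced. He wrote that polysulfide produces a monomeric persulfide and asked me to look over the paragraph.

His gel supports sulfur incorporation, but it cannot show that the product was a monomer, because every sample met the label. Subunits joined by a sulfur bridge can separate during labeling and acquire PEG that DTT removes. This can be complete enough to leave no trace of the dimer. The copper control offers false comfort, since an ordinary disulfide survives maleimide-PEG.

I would ask for a repeat built around an unlabeled aliquot. He should use the wild type, both single-cysteine variants and a cysteine-free protein, each at 20 µM and pH 8. Each needs separate 15-minute incubations at 30 °C with 1 mM DTT, 5 mM CuCl₂ and 0.5 mM polysulfide. A third of every reaction stays unlabeled, a third gets 1–5 mM maleimide-PEG, and a third gets the label and then excess DTT. These belong in neighboring lanes of a non-reducing SDS gel, without boiling.

The deciding number is the unlabeled lane's dimer intensity over the sum of its dimer and monomer intensities. If his variant starts as monomer, a persulfide or longer chain is reasonable. If it starts as dimer and ends as PEGylated monomer, a cleaved sulfur bridge is the better reading. Each construct needs its own verdict, because a cysteine deprived of its partner may reach another subunit. The wild type might instead bridge internally and resist labeling.

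He should then collect intact masses with and without iodoacetamide. Sulfur adds 32 Da and alkylation 57 Da, giving 89 Da for a trapped persulfide. In a label-resistant wild-type monomer, extra sulfur without alkylation points to a polysulfide bridge. He must inspect the dimer range as well, since MALDI monomer peaks do not exclude crosslinking.

The cleavage mechanism remains inferred from limited evidence. Leftover polysulfide may contribute, but desalting is not a proven cure. For now, his paragraph should report a DTT-reversible adduct consistent with either a persulfide or a labile sulfur bridge.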